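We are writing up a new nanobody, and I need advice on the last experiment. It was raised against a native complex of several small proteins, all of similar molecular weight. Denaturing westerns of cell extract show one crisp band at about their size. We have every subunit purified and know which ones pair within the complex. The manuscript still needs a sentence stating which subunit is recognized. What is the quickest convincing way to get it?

Run one gel that carries the known pairs and the full mixture as well as each subunit and the extract. Your sentence may have to name two proteins. Similar-sized partners land together on the membrane, where they may reassociate as detergent is lost, so a crisp band can come from an epitope that no isolated subunit possesses.

Load assembled complexes or equimolar mixtures, matching each protein's amount to its solo lane, initially 0.5–1 µg. Avoid putting individual partners in adjacent wells. Retain your existing electrophoresis and transfer conditions, stain for transfer, and include a detection-only control.

Any subunit that reacts alone is sufficient for binding. If a pair reacts and its components do not, do two further tests. First, treat strips bearing one component with the soluble second component or buffer, then wash and probe for partner-dependent signal. Second, titrate subunits and complexes by ELISA from about 10 µg/mL, verifying coating and including an unrelated nanobody.

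These checks matter because the supporting evidence is limited to one H2A–H2B nanobody. If they agree, write "requires both subunits", since direct contact with both remains unproven.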